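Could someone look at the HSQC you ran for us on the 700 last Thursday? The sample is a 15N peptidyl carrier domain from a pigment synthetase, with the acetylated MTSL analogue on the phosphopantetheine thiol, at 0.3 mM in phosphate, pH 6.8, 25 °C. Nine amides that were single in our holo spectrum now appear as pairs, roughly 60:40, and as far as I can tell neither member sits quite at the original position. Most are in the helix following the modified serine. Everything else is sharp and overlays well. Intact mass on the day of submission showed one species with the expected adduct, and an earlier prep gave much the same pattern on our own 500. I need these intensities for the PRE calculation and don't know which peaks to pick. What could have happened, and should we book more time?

Most likely the acetylated analogue is holding your arm in two slowly exchanging arrangements against that helix, so I would use neither set of peaks and make the reference by reducing your MTSL sample instead. This is based on your description rather than the spectrum itself. Carrier domains often bind their cargo there, and even the small change from nitroxide to acetylated head group can make a mobile arm stick. One mass, reproducible doubling and neither peak at the holo position argue against incomplete labelling, degradation or a spectrometer fault.

Doubling alone doesn't prove docking, so these are the possibilities worth separating:

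- If the acetylated head group is responsible, through two docked poses or acetyl rotamers, the doubling belongs only to the control and should disappear with reduced MTSL.
- If your arm has two docked poses with either label, the MTSL sample may be doubled too, and warming may shift the populations or merge the pairs.
- Less likely, there are two chemical isomers of equal mass. These would show no exchange, and you would remake the sample with fresh reagents.

Hold off booking the 700 and do the quickest test on your 500. Record all the paramagnetic data on the MTSL sample, add about five equivalents of fresh, pH-matched ascorbate, and leave it for two hours at 25 °C. Avoid DTT and TCEP, which detach the label. Recheck the pH and repeat once the peaks stop recovering. Single peaks close to the holo positions implicate the analogue, and you can simply use that reduced spectrum as your reference. If pairs remain, record at 15, 25 and 35 °C, then return to 25 °C to check reversibility. A ZZ exchange series on the 700, with mixing times of about 50 to 500 ms, would then be worthwhile, though absent cross peaks would not exclude slower exchange.

For the calculation, don't pick just the taller peak, as comparing it with an unsplit paramagnetic peak inflates the ratio and overestimates the distance. Summing the volumes is qualitative at best, since the usual height equation no longer applies and the arm may sample different conformations with the two labels. Reduced MTSL differs from the radical by only one hydrogen, so it is a much closer match. The unsplit residues can give you a preliminary look now, but calculate all the final restraints against the reduced sample once it passes the holo comparison.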